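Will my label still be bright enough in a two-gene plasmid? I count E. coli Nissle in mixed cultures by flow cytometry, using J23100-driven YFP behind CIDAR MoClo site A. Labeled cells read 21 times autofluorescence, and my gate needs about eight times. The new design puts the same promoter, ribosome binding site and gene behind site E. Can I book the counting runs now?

Measure before booking. The four-base scar lies where RNA polymerase contacts DNA upstream of the -35 box, so identical parts can behave very differently. J23100 can be more than tenfold weaker behind E.

A signal B times autofluorescence becomes 1 + (B - 1)/f after an f-fold drop. Tenfold leaves you at 3, well below your gate.

The easiest fix is to keep YFP behind A. Otherwise, screen spacers, since one designed to be neutral may not work:

1. Measure each junction you need and take the worst.
2. Insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each. Digest with DpnI and blunt-ligate.
3. Measure about two 96-well plates of clones, comparing geometric means with your original plasmid.
4. Retest and sequence matches, then keep spacer and promoter together as one part.
5. Confirm that expression holds behind another junction.

The evidence covers only a few promoters on E. coli plasmids, so check the finished construct in Nissle itself.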